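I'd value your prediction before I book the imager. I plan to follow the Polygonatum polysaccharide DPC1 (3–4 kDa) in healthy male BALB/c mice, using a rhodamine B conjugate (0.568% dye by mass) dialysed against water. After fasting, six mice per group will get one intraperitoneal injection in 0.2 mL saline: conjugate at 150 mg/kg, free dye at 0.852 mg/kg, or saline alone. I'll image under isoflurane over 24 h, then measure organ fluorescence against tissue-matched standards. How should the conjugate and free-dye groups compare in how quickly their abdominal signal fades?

Let's put the amounts up first. A 20 g mouse gets 3 mg of conjugate carrying about 17 µg of dye, which matches the free-dye dose. That is roughly 180 µM dye in either syringe, with about one chain in 25 labelled. At that concentration, a pool of injectate absorbs some of its own light, so the earliest images may understate the decline. Spreading and dilution should soon relieve this, and both groups start with the same load.

Could the label injure organs and distort the distribution? We are giving under 1 mg/kg once, roughly a hundredfold below acutely lethal parenteral doses in rodents. Damage sufficient to alter clearance within a day is unlikely. The polysaccharide adds only about 4 mM, so it should draw in little fluid.

Now we compare the exits. Free rhodamine B is under 500 Da and crosses membranes readily, so it should leave the cavity over roughly tens of minutes. The conjugate is about seven times larger and hydrophilic, so it depends on slower passage between cells and lymphatic drainage, probably over one to several hours. Once in blood, it is small enough for renal filtration, so we should not expect a depot lasting days.

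We also need to remember that the camera sees the whole abdomen. Free dye and its metabolites can reach the liver and gut, while filtered conjugate collects in kidneys and bladder. This could blur the late comparison, but is unlikely to erase the early difference as the bright, shallow pool disappears.

We should therefore expect the free-dye signal to fade faster, with the conjugate persisting for hours longer and both much reduced by 24 h. I would book images immediately after injection and at about 0.25, 0.5, 1, 2, 4, 8 and 24 h, using fixed, unsaturated settings and measuring the bladder separately.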